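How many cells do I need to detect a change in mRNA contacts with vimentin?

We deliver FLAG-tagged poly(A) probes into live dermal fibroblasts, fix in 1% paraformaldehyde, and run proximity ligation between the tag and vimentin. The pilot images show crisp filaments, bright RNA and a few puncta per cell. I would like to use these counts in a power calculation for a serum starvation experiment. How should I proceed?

Best answer: Check fixation before calculating, because paraformaldehyde can suppress ligation signal while leaving staining crisp. Your probes have already hybridized, so fix to suit vimentin. Repeat the pilot with cold methanol for 10 minutes, then acetone for 2, alongside your current preparation. Compare puncta divided by RNA probe volume, and confirm that probe volume holds up. Untagged probes and vimentin depolymerization should each leave almost no signal. Expect methanol to reveal more contacts, though the evidence is too narrow to predict how many. Base your power calculation on the mean and variance from the preparation with more specific signal.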